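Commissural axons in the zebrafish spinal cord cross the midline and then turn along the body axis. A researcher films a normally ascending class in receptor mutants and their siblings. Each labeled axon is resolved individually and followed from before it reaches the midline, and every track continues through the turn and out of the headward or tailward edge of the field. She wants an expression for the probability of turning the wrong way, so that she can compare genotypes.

The usual approach is to score the direction of axons that have turned, and its flaw is that it overlooks any that stopped. Whether this matters follows from counting the possible outcomes.

Let N axons approach the choice point. Of these, H turn headward, T turn tailward and S stop, so N = H + T + S. Scoring direction gives T/(H + T), which contains no information about S. In a densely labeled bundle, S can be large and unseen while the continuing axons look normal. One then needs a rough indicator of passage, namely the greatest width beyond the turn divided by the width at it.

Here, each axon was followed from before the midline until it left the field after turning. Hence S = 0, H + T = N, and the ordinary score equals T/N, the estimate she wants. A width ratio would add nothing.

She should count tailward and total axons in each embryo and compare genotypes by binomial regression, allowing for the grouping of axons within embryos.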